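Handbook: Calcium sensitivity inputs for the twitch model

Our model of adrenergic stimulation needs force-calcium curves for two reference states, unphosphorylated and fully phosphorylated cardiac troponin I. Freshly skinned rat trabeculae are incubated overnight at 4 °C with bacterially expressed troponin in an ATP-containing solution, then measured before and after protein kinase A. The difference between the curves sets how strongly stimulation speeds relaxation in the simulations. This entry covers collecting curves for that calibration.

1. Finish the exchange first. Retained kinases probably phosphorylate incoming troponin I even in the cold without added cAMP, undoing earlier dephosphorylation. Nearly one phosphate per molecule can remain, which would understate the model's response range.
2. Wash out ATP, then EGTA, which chelates the manganese needed next.
3. Apply lambda phosphatase (3,000 units/mL, 1 mM MnCl₂, one hour, room temperature) to strip both native and recombinant protein. Other proteins also lose phosphate.
4. Wash into relaxing solution and measure immediately, limiting rephosphorylation.
5. Confirm below 0.1 mol Pi/mol by Phos-tag blot, because the model assumes zero.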